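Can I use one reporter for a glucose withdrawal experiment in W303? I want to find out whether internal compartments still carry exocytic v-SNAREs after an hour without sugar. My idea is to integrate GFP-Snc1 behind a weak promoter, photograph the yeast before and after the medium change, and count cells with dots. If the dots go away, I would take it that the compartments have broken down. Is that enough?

Best answer: Build a GFP-Snc2 strain too, because dots can vanish while the compartments remain. That is what happens in BY4741-derived yeast during roughly the first two hours in acetate, with N-terminal fusions driven by the SED5 promoter. Almost every cell shows only a haze of GFP-Snc1, yet GFP-Snc2 brightly labels a few enlarged structures. The reason is unknown. You have a different background and treatment, so take this as grounds for checking both proteins.

Give each gene one N-terminal GFP at its own locus, with the same weak promoter. Photograph both strains with identical settings, in glucose and during withdrawal, and calculate the percentage of cells with dots.

To identify those dots, add Drs2-3xmCherry, an integral membrane marker of the trans-Golgi network. N-terminally tagged Tlg2 is another option. Count cells with dots in each color before you assess overlap. If both SNARE strains lose their dots, check fusion levels on an immunoblot before saying that anything has broken down.

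I would make Snc2 the main reporter and run Snc1 beside it as the comparison.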